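Cell staining is supposed to reveal which antibodies recognise a receptor's outer face. Some miniature antibodies, called nanobodies, attach only when a particular drug sits in the receptor, where they can touch both. Screen without that drug and useful binders are overlooked.

Protein blots can mislead too. A nanobody that recognises two histones, proteins that package DNA, as a pair will ignore each alone, so testing them separately eliminates the right answer. Both tests omit part of what is being recognised.

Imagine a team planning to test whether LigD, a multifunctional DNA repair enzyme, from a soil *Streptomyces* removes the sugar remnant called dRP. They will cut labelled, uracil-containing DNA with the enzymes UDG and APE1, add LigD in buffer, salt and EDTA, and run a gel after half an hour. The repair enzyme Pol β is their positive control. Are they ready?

Their target also lacks a piece, the nucleotide next to the remnant, and an absent neighbour can mean an absent foothold. That nucleotide could matter as the drug or second histone does. If so, they would overlook a real activity despite a successful control.

There is reason to check. *Bacillus subtilis* LigD, unlike Pol β, detectably removes dRP only once the gap is filled, which takes metal and nucleotide even though removal does not. The soil enzyme may differ. The team should drop excess EDTA, add 0.6 mM manganese chloride, and compare reactions with and without 10 µM of the matching nucleotide, alongside DNA built with no gap and a dangling dRP.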